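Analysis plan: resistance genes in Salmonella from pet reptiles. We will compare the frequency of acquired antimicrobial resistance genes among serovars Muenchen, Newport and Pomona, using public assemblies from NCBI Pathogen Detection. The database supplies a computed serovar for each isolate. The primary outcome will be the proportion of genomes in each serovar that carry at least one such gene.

Before forming groups, we will rerun SeqSero2 on all assemblies. The stored calls come from the same program, yet roughly 5% of stored Muenchen genomes type differently in local runs, mainly as Valdosta, and could distort that group's frequency. It is unknown whether Newport and Pomona are affected, so we will tabulate stored against local calls for each serovar. Discordant genomes will be screened for mixtures, then placed in antigen gene and genome trees with references for both candidate serovars. Until those checks agree, we will report them separately under no new label.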